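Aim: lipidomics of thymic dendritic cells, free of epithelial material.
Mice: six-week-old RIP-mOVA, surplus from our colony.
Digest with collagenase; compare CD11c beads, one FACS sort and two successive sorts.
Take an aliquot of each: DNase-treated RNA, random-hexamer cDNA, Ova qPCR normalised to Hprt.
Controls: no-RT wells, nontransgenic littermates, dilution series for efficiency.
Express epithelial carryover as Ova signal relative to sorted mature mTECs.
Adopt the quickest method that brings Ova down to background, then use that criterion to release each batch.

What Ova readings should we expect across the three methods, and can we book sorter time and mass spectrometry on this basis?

Your littermate dendritic cells differ from the test cells in lacking the transgene altogether, so they will read blank however much epithelium they contain. Transgenic dendritic cells carry it, and any low-level transcription of their own would survive every sort. DNase and no-RT wells deal with genomic DNA, and the dilution series deals with efficiency, but neither tells you which cell made a real transcript. A pure preparation therefore might never reach littermate background.

The mature mTEC standard also differs from your likely contaminants. Insulin-promoter expression is concentrated in a minority of medullary cells, whereas a digest releases cortical cells, immature medullary cells and membrane debris too. These can contribute plenty of lipid with little or no Ova RNA. A dirty preparation could therefore pass, particularly when a small aliquot contains few expressing cells.

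I would expect beads to give the highest reading, one sort considerably less, and two sorts a similar or slightly lower value. The sorted samples might plateau above background or disappear below detection. I can't predict which, and neither would establish how much epithelial lipid remains. Thymic dendritic cells also acquire epithelial membrane in the living animal, which no amount of sorting will remove. What you can realistically specify is freedom from accompanying epithelial cells, with acquired material treated as part of the dendritic cell's lipidome.

That specification needs a readout covering epithelium broadly. Compare the three methods by reanalysing each product by flow for EpCAM-positive, CD45-negative cells and epithelial conjugates. Set the tolerable fraction beforehand, allowing for a large epithelial cell contributing more membrane than a dendritic cell. Adopt the quickest method that meets it, and if none does, add EpCAM depletion before sorting.

Book a short sorter session for that comparison, drop Ova as the release criterion, and reserve the mass spectrometry once a method has passed.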